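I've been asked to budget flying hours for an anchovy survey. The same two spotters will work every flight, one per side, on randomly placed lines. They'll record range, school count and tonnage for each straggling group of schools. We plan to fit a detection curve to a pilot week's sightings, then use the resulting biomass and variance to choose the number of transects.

Staff turnover is the usual concern, but our pair never changes.

What bothers me is that the thing being counted has no fixed boundary. When units get bundled, a measurement sees fewer, bigger objects, and calculations built on it inherit the error. RNA-coated magnetic beads clump in water, probably linked by the RNA, and a separator tested on those clumps can look better at catching single beads than it is.

My schools are the beads, although any bundling would be done by eye. If spotters divide groups near the track and combine them far off, the curve will infer misses and overestimate biomass. Extra flights would only tighten the interval around a wrong number. For anchovy, this is just a suspicion.

So the budget waits on one plot from the pilot: total schools and total tonnage per equal-width distance band. I'll bootstrap transects to see whether noise could conceal a decline. If totals drop, I'll model detection, preferably school by school. If they're flat, I'll use a strip transect and set the hours from its variance.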